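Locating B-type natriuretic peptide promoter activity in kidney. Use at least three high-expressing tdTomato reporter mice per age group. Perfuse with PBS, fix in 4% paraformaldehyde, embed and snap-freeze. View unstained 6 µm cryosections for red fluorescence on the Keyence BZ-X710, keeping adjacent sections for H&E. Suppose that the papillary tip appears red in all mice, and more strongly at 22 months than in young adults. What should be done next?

The signal begins with a transgene, whose promoter may respond to its insertion site or lack regulatory elements of the native Nppb gene. The papilla's high osmolality and low oxygen could activate it without producing much BNP. Selecting high expressers does not exclude this, so red cells cannot by themselves establish native expression.

The transcript then becomes tdTomato, a stable cytoplasmic protein that stays in its cell, whereas BNP is secreted. Brightness therefore reflects accumulated production and turnover, and an older cell could be brighter without a more active promoter. PBS perfusion removes most blood, and fixation before freezing retains the soluble reporter and generally preserves its fluorescence. Little should be lost or relocated during sectioning.

At the microscope, tissue fluorescence joins the signal, and overexposure could make fixed kidney look red. To explain this pattern, however, background would have to be concentrated at the tip. Ordinary kidney autofluorescence is usually strongest in cortical proximal tubules, so excessive exposure should light up the cortex too. A reproducibly red tip, already present in young adults, favours real tdTomato. Lipofuscin could contribute to the increase at 22 months, but it is typically granular and visible in several channels, and is unlikely to explain the whole pattern.

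The likeliest reading is genuine reporter expression in the papillary tip, and the next step is to identify the cells and test whether they express native BNP. Measure tdTomato and Nppb RNA in dissected tips at both ages, with cortex for comparison and heart as a positive control. Locate the cells using the adjacent H&E sections and collecting duct and interstitial markers. When quantifying the age difference, use identical, unsaturated exposures and age-matched nontransgenic sections for background. More tdTomato RNA would support increased transgene activity with age, while only Nppb detection would extend the finding to the native gene.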